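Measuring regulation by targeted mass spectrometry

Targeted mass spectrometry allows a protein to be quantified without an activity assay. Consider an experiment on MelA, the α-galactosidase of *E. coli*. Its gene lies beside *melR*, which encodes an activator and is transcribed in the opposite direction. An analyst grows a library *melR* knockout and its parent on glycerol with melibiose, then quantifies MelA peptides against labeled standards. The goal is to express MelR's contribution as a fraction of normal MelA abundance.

Determine the physical extent of the deletion before interpreting any peptide ratio, and replace the strain if the deletion enters the target or its control region. A spectrometer cannot distinguish a protein that was never induced from one whose gene was damaged. Because library designs inherit the annotation of their day, such damage is possible, and it can mimic total dependence with excellent reproducibility.

Begin by aligning the homology arms of the construction primers to the parental genome. The sequence between them is what the cassette replaced. Where primer records are unavailable, sequencing both junctions gives the same information. Inspect this interval on both strands of a current annotation for coding sequences, ribosome binding sites, promoters and regulator binding sites.

Should any element needed by *melA* be affected, describe the strain as a combined disruption that cannot measure regulation. Cassette excision leaves the loss unrepaired. Construct a shorter deletion within *melR*, retaining the intergenic DNA, and sequence its junctions. Where control elements are poorly defined, prepare one allele starting just after the start codon and another starting deeper in the gene. Matching results favor regulation, while a mismatch suggests a local effect or a partly functional regulator.

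Process these strains with the parent and a *melA* knockout. Add knockouts of co-regulated genes to assess their influence, and an unrelated knockout bearing the same cassette to reveal marker effects.

For a signal proportional to enzyme amount, the dependent fraction is (parent − clean regulator knockout) / (parent − target knockout). Background must be equal across strains. If it may differ, measure it separately in a mutant lacking both genes. Finally, express *melR* alone from a plasmid, which should restore MelA only where its gene remains functional.

The calculation and rescue test follow from general genetic reasoning. The frequency of overlapping deletions is uncertain, so each strain must be judged by its own coordinates.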